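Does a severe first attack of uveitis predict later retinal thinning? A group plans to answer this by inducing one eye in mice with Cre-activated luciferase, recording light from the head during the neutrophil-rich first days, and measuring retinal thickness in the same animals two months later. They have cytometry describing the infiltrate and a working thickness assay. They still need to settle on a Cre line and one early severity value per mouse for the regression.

Start with what reaches the camera. Let s be light from recruited cells, b the background at either eye, and f the background at the head fur. A session factor g, reflecting influences such as luciferin delivery, scales them all. Approximately:

Induced eye: I = g(b + s)

Other eye: C = gb

Fur: F = gf

Dividing I by its baseline leaves the change in g mixed with disease. Subtracting C removes b, and dividing by F removes g:

D = (I − C) / F = s/f.

Subtraction does not remove measurement noise, however. Exposures vary by roughly a fifth, so when b greatly exceeds s, D is mostly noise and a real association with thinning disappears. The driver must therefore make s large relative to b in the living mouse, which cell specificity does not guarantee.

Choose LysM-Cre for this reason. S100A8-Cre, though more neutrophil-restricted, can fail to separate the eyes, perhaps because skin expression raises b. Evidence is sparse, so first check D against baseline, shams and cytometry. Then regress thinning on peak D, treating it as a relative index of myeloid inflammation in and around the eye.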